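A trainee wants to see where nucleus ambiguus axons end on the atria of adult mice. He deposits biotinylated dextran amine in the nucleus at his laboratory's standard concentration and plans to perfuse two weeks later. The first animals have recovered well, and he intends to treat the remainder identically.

**Question 1. When does tracing from this site call for a tenfold dilution?**

It applies to concentrated AAV reporter stocks, because AAV in the ventrolateral medulla has been linked to sudden toxicity two to three weeks after injection.

**Question 2. Does that concern apply to these mice?**

It does not. Dextran amine is a nonviral tracer, so they receive no AAV.

**Question 3. How should he proceed?**

He should continue with his standard concentration, normal postoperative monitoring and planned perfusion date. Diluting the tracer would only weaken his labeling.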